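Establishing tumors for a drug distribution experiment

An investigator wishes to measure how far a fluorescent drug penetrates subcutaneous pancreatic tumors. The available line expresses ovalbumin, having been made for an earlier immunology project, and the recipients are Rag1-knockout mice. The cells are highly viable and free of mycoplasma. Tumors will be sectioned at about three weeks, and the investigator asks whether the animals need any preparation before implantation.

Implant the cells by the standard procedure, with no antibody pretreatment. Use the customary inoculum, measure the tumors regularly, and collect them at the planned size within humane limits.

A strong model antigen threatens engraftment when the host can mount an early CD8 T cell response against it. In immunocompetent animals that reject such grafts, a single intraperitoneal injection of 200 µg of depleting anti-CD8 on implantation day can permit tumors throughout the cohort. Roughly three weeks later, the recovered CD8 cells are plentiful in the tumor and display exhaustion markers. Immunotherapy experiments built on that schedule require treated, undepleted controls and CD103 staining, since disrupting the earliest response can prevent cures by radiation with anti-CTLA4. Whether this applies to therapy begun three weeks after depletion is unknown.

Rag1-knockout mice, however, have no mature T or B cells. Ovalbumin cannot provoke CD8 T cell rejection in them, so depletion would offer no benefit. Should grafts fail, examine cell handling, inoculum and injection technique.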